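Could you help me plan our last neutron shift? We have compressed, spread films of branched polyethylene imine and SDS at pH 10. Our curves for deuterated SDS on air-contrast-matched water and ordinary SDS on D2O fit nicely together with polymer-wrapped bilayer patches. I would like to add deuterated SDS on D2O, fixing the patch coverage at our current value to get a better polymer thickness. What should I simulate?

Simulate the monolayer-only case first, and leave that coverage unfixed. Although you have tried each substitution separately, their combination may assemble differently. In these films, even coverage of roughly 40% can drop below detection with deuterated SDS on D2O.

Delete the bilayer and the polymer under it, keeping the polymer attached to the monolayer. Then restore both in increments until you pass your present coverage. Removing only the bilayer will mislead you, because it almost matches D2O and the polymer supplies most of the patch signal.

Once you have data, link the chains, headgroups and bound polymer across all three curves, keeping chains and headgroups equimolar. Link the deeper thicknesses too, but give each curve its own bilayer and lower polymer fractions, with zero permitted. Prefer this to the fully linked fit only if it clearly does better, and try it before altering the bound polymer.

If you get zero, say that no extended structures were resolved. The mechanism is uncertain, so save time for a repeat film and check all three compositions by ellipsometry.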